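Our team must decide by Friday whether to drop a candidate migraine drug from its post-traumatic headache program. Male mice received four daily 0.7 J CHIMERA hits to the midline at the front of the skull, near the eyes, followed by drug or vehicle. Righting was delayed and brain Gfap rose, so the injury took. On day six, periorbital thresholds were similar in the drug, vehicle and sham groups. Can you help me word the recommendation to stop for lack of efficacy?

Recommend repeating the experiment with ink-verified impacts over bregma before judging the drug. Your vehicle mice had no detectable allodynia to relieve, and forward placement is the leading suspect. Such hits can delay righting and raise Gfap while leaving facial thresholds near normal. Since evidence for this explanation is slim, first compare sham, bregma and your present site without changing the energy. Once bregma injury gives a clear drop, size the drug-versus-vehicle comparison to detect a worthwhile reversal of it. On Friday, report that efficacy remains untested.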